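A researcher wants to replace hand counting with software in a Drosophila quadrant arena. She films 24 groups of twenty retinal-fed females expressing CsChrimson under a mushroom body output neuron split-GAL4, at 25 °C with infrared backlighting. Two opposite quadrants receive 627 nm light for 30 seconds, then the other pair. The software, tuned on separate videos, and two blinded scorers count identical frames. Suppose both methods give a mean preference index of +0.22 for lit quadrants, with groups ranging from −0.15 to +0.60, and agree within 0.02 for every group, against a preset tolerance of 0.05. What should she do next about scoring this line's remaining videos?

The quantity to be reproduced is the preference index, which is flies in lit quadrants minus flies in dark quadrants, divided by the total. With twenty flies, assigning one to the wrong side changes a frame's index by 0.10. Agreement within 0.02 therefore corresponds to a net discrepancy of at most a fifth of a fly per frame, averaged over the scored frames.

First consider crowding. Touching flies can merge into one detected object, so software could undercount the favoured quadrants and flatten strong preferences. That error would grow towards the top of the range. Yet the group at +0.60 meets the same 0.02 bound as those near zero, so any compression is too small to matter across the values this line produces.

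Next consider whether illumination makes flies easier to detect on one side. Red light leaking into the camera could alter contrast in lit quadrants, and swapping the pairs would not cancel it, because the bias would follow the light. However, the images are backlit in infrared, and the comparison already includes both lighting configurations. Human scorers are unlikely to miss the same flies as an intensity threshold, so a meaningful bias would have appeared as disagreement.

Finally, consider whether the agreement could be flattering. The software was tuned on other videos, the scorers were blinded, and the tolerance was fixed beforehand. All 24 groups passed individually, so the matching means are not concealing large opposing errors between groups. The spread from −0.15 to +0.60 appears with both methods and is unsurprising for samples of twenty flies. Whether +0.22 reflects activation of the neuron or a visual response to red light is a matter for genetic controls, and further hand counting could not settle it.

She should score this line's remaining videos with the software, using the settings just validated. It passed a fair test with room to spare, and there is very little reason to doubt that result.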